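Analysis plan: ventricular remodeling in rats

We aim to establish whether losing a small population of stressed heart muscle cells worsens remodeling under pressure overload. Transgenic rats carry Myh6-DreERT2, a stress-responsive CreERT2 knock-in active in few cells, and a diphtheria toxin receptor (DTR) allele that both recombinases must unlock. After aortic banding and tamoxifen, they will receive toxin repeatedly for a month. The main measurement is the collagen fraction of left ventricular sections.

Ablation will be judged harmful only if collagen exceeds that in Myh6-DreERT2;DTR littermates receiving the same banding, tamoxifen and toxin. This genotype takes priority if only one control can be bred. Where possible, we will also include CreERT2;DTR rats and rats with both drivers but no DTR, since the main control does not match the Cre knock-in or its activity.

The reason is that Dre strips one stop from cardiomyocytes throughout the heart. Trace expression past the second could make some of them sensitive to toxin, and dead myocytes are replaced by scar. Against rats lacking Dre, or rats denied either drug, an ablation with no real effect could therefore appear damaging.

This risk is inferred from scant evidence in mouse liver and needs checking in our line. Unbanded Myh6-DreERT2;DTR rats will first complete the dosing schedule with and without toxin, with troponin, cell death and collagen as readouts. We will use the briefest course that clears the target, revalidate any extension beyond four weeks, and replace the system if background scarring rivals the expected effect.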